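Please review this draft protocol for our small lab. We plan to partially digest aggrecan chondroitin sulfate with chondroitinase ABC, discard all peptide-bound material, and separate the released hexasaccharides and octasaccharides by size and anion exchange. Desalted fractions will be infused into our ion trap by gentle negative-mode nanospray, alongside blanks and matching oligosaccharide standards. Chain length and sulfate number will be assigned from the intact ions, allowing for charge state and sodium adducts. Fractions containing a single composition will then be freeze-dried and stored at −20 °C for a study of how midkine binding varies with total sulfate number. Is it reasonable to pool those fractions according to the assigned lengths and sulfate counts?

We are reading composition from intact mass, so we need the ions to keep their sulfates and each mass to point to one length and sulfate count. Let's start with sulfate loss. These groups are labile, and a chain that sheds SO3 in the source looks like a less sulfated chain. But we are using gentle negative-mode nanospray, and matching standards will show whether that loss occurs on our instrument. Anion exchange has also already sorted the chains largely by charge.

Next we ask what else could weigh the same. Phosphate and sulfate both add about 80 Da, and an ordinary ion trap cannot separate them. That matters for a proteoglycan because the xylose in the linkage region can be phosphorylated. However, that region stays attached to the peptide, which we discard. The same step removes aggrecan's keratan sulfate and other protein-linked glycans. We are left with pieces of the repeating chondroitin backbone, where an extra 80 Da means sulfate.

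The lyase leaves an unsaturated uronic acid at each new nonreducing end, whereas a fragment carrying the original chain end is saturated. That gives a predictable 18 Da difference, which we can resolve and would not confuse with a sulfate. Charge states and sodium adducts are already allowed for, and size separation independently supports the length.

What mass cannot give us is sulfate position, so one composition may contain several arrangements of 4- and 6-sulfation. Midkine may distinguish these, but our stated variable is total sulfate number. Each pool will represent the average behaviour of the aggrecan isomers with that count, which suits the question. Desalted, dry oligosaccharides should keep well at −20 °C.

The risk of pooling under a wrong length or sulfate count is low, and we can pool the single-composition fractions as drafted.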